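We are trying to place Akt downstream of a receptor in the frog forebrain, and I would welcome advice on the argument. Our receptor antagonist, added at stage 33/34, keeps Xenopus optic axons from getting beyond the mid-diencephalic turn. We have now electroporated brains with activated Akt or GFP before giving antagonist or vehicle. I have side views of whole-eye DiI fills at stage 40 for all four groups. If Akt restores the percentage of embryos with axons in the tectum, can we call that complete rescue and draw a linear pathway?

That percentage cannot establish complete rescue. An embryo becomes positive once a small bundle gets through, even if most of its axons remain stuck at the turn. The same bundle will give you a normal angle and length.

Base the argument on the tract's thickness instead. Establish the turn position, edge criteria and distal limit in GFP-plus-vehicle brains. On coded images, calculate the maximum width after the turn divided by the width at the turn, both taken perpendicular to the bundle. Include all good fills, assign zero to complete blocks at the turn, and report separately any tracts ending earlier.

Then ask whether Akt raises this ratio under antagonist, and how closely it approaches both vehicle groups, giving confidence intervals. Innervated tecta with ratios still well below control indicate incomplete rescue. Check both widths and look for remaining tips at the bend, because a few loosely spread axons can imitate recovery.

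Even a restored ratio would not prove that every axon passed, or exclude Akt acting through a parallel route.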